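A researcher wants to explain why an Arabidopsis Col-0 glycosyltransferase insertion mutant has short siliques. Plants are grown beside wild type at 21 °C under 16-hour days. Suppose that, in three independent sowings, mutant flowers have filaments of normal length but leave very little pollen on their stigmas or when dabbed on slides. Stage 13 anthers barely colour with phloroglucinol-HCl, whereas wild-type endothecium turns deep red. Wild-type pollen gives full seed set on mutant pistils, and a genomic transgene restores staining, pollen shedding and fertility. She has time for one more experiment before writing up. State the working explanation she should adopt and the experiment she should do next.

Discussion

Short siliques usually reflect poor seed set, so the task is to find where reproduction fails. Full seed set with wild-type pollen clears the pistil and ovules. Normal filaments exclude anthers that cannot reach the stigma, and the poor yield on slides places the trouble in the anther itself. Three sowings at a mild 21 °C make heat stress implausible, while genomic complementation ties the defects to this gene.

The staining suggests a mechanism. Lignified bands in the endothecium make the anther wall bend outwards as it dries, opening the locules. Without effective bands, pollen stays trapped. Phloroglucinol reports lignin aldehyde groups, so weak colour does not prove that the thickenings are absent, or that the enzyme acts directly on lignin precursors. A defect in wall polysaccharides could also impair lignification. Yet does the pale wall have to be mechanically faulty at all? Lignin with fewer aldehyde groups could be present in normal amounts and work perfectly well, and none of her observations shows a closed anther.

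Poor shedding supplies no independent proof, because anthers also shed little when their pollen has aborted. A glycosyltransferase could be needed for pollen development and, separately, for normal wall composition. The transgene would correct both, and the cross tested only female function. Calling failed dehiscence likely would thus risk building the paper on a staining change that has no part in the sterility.

She should conclude for now that the short siliques reflect a male defect, leaving open whether pollen is trapped or lost. Her experiment should be to examine intact anthers from late buds and open flowers beside wild type, recording whether they have split and then applying Alexander stain. Closed anthers full of purple grains would support a release defect. Normally opened anthers holding green, collapsed walls would point to abortion, with the phloroglucinol result reported as a separate trait.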